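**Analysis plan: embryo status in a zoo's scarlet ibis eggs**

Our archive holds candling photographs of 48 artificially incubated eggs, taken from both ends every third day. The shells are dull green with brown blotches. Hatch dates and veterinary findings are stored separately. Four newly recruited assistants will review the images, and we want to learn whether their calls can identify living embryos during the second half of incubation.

Assistants, blind to outcome, will grade the air-cell boundary in each blunt-end image. They will record sharp boundaries as alive, blurred boundaries as dead or infertile, and poor images as unreadable. Decomposition softens this boundary, which is easier to see through blotched shells than vessels or blood rings. Visible vessels will not be required, since that would inflate the death count.

Because support for this cue is narrow, we will check each assistant's calls against known status, separately for living and dead embryos. Any future disposal will require expert recandling.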